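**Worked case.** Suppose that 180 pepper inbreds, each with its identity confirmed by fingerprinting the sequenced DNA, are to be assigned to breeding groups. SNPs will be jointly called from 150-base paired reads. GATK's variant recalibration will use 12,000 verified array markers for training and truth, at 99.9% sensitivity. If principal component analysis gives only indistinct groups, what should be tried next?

**Solution.** Sample mix-ups come to mind first, but the fingerprinting covers that possibility.

Notice instead that the filter's examples were approved on one instrument and will be scored on another. A real feature can give a poor signal on the second instrument, and a rule stretched to include that signal leaves room for spurious ones.

In this case, a sound array marker may lie where short reads map ambiguously. The model would learn from it, and the cutoff would have to retain all but twelve markers, however many were poorly called. This would probably let false SNPs through as well. For pepper it remains a suspicion, but false SNPs could make distinct groups appear to overlap.

The next step is therefore to hard-filter the marker list using the pepper callset itself. Inspect the markers' raw annotations, exclude sites with QD < 2, FS > 60, MQ < 40 or SOR > 3, and count what remains. Use these as training and truth to recalibrate the raw calls. Then test the SNPs passed only by the original run. If they are mostly noise, they should poorly reproduce the clusters from hard-filtered, high-coverage samples, and the cleaned run should be adopted.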